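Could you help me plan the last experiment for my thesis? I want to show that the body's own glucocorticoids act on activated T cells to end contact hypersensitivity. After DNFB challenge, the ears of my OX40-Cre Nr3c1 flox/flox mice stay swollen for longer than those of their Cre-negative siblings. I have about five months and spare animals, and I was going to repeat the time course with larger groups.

Larger groups could just make you more confident about the wrong cell. Your driver also recombines widely in normal epidermis and follicles, so assume keratinocytes have lost the receptor until you have tested sorted cells. Spend the time on chimeras. Reconstitute irradiated, congenically marked, Cre-negative recipients with Cre-positive marrow carrying either floxed or wild-type Nr3c1 on both alleles. Verify chimerism after eight to twelve weeks, then sensitize and challenge. Also give wild-type marrow to mutant and control recipients. Prolonged swelling that follows the marrow supports your idea, whereas swelling that follows the recipient implicates skin.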